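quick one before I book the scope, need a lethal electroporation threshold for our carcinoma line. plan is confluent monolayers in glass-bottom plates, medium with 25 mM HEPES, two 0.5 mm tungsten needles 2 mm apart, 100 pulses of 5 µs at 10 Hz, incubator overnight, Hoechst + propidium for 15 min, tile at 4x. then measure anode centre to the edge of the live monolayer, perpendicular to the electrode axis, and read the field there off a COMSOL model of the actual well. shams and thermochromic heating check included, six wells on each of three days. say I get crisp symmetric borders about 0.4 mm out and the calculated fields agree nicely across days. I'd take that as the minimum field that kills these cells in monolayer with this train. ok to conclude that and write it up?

The number you want depends on the edge you image being the edge the field created. Heating is unlikely to move it much, with only 0.5 ms of total pulse time and a thermochromic check. Shams cover needle damage, and overnight recovery lets reversibly porated cells reseal before they meet propidium. Dead cells may float away, but measuring to the live monolayer handles that.

The survivors can move too, though. A cleared patch in a confluent carcinoma monolayer is effectively a scratch assay, although labs report mixed results on whether pulsed lesions shrink overnight. At a rough 5 to 20 µm per hour, the edge could advance 0.1 to 0.3 mm overnight, and your border is only 0.15 mm from the needle surface. The field there falls roughly inversely with distance from the centre, so an edge that crept from 0.6 to 0.4 mm would inflate the threshold by about half. Sheet migration can be crisp, symmetric and reproducible, so agreement across days would not expose it.

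Electrode chemistry could bias you the other way. Assuming roughly an ampere, the train could release about 5 nmol of acid at the anode, comparable to the HEPES buffering available within that small radius at a 2 mm liquid depth. However, diffusion and any bicarbonate should make the exposure brief, and similar borders at both needles would argue against chemical killing, since their products differ. I consider that the lesser risk.

I would not write it up as the minimum lethal field yet, because I am fairly confident that migration could materially inflate it, although the amount depends on your line. Make one change: follow the same wells by time-lapse from shortly after pulsing to the overnight stain. Use the original positions of the innermost cells that ultimately survive as the boundary you take into COMSOL, which accounts for both delayed death and inward movement. If that boundary matches the overnight edge, your reading is reasonable for this line, medium and pulse train.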